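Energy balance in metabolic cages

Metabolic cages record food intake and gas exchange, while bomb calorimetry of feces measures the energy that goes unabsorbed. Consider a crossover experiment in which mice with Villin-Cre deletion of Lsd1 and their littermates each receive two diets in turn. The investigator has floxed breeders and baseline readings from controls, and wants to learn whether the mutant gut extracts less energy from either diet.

These instruments measure the whole animal, so undeleted crypts may conceal a defect however precise the readings. Choose the driver accordingly. Constitutive Tg(Vil1-cre)20Syr leaves around a tenth to two-fifths of the epithelium expressing LSD1, and mice appear well. Use JAX 021504, whose complete deletion impairs growth and causes diarrhea. Because outcomes differ between laboratories, confirm deletion before producing experimental animals. Immunostain Swiss rolls of every intestinal segment from several knockouts, with stroma as the positive reference. Proceed only when the fraction of LSD1-positive crypts approaches zero throughout, and otherwise change drivers.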